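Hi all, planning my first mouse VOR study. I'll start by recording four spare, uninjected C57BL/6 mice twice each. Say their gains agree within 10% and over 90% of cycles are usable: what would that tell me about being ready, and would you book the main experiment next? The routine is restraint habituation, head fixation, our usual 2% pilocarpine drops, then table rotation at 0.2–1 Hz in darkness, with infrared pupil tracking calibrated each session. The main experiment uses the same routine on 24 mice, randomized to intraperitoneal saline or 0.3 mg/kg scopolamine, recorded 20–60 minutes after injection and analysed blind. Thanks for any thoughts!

Repeatable gains and over 90% usable cycles would show that your head fixation, calibration and tracking work in uninjected mice. Four animals give only a rough estimate of variability, but that is reasonable for a technical rehearsal. What could still ruin the main experiment after such a good result?

Injection stress might alter gain, but the saline group shares it. Drift across recording days should be spread between groups by randomization. Scopolamine might change alertness, although that would be part of its systemic effect and would mainly limit your interpretation.

The eye drops are more troubling. Why use pilocarpine at all? In darkness the mouse pupil widens until the eyelids can obscure its edge, and pilocarpine keeps it trackable by activating muscarinic receptors on the iris sphincter. Scopolamine blocks those receptors, and an intraperitoneal dose reaches the eye. Half your animals would therefore receive an antagonist of the drug your measurement depends on, a combination the pilot never encounters.

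Could 2% pilocarpine win that competition? It might, since local concentrations are high, but scopolamine is a potent dilator and I would not assume so. If it loses, you could have missing cycles or biased position estimates in the treated group alone, possibly resembling a change in gain. Calibrating each session would not rescue a clipped pupil, and could be undermined by dilation that develops afterwards. Blind analysis cannot remove an error already in the recording.

I would hold the booking until the same four mice have had one further session with 0.3 mg/kg scopolamine and the usual drops. Compare pupil diameter, usable cycles and calibration with their uninjected sessions across the full 20–60 minutes. Judge the tracking rather than the gain, which the drug may really change. If the pupils stay small and tracking holds, book the 24 mice as planned. If they dilate enough to compromise it, switch both groups to a method independent of pupil size, such as magnetic eye tracking, and book once that works under scopolamine.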